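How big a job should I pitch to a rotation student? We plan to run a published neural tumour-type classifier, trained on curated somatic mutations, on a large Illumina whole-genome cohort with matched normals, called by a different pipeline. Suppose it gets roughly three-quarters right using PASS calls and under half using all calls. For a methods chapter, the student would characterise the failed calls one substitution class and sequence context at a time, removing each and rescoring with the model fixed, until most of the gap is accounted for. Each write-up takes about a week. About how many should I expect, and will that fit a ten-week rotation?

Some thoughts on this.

What separates the two inputs? The tumours and model are the same, but the full set has more calls, a different spectrum and a different spread along the genome. Any of these could cost accuracy. With 96 trinucleotide classes, it is tempting to budget for dozens of write-ups.

Would the damage really be spread that evenly? I doubt it. Failed calls are not a random sample of mutations. Illumina errors favour particular contexts, such as T>G after runs of G, and oxidative damage favours C>A. A shared platform and pipeline would add much the same pattern to every tumour. A model trained on curated calls has had little chance to learn to ignore it. One abundant artefact could therefore push many tumours towards the same wrong label.

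What about germline leakage? That would be broader, but matched normals should limit it. Does the different caller explain the gap? Both scores use that caller, and the PASS result shows that the model transfers reasonably well.

Could sheer numbers be the problem? This is the rival I take seriously. Extra calls can blur regional mutation density, which is informative about tumour type. Removing a large class also lowers the total, so a rescue alone would not show that its context mattered. I would compare each removal with dropping the same number of failed calls at random.

Must the student spend a week on each class to find the important ones? No. Rescoring a fixed model is cheap, so I would rank all classes by script first and write them up in that order.

I expect about one to three write-ups to cover most of the gap, quite possibly just one. I am moderately confident, since this rests on how artefacts cluster and I haven't seen your calls. Pitch it as a small project of three to five weeks including setup, which should fit the rotation comfortably.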